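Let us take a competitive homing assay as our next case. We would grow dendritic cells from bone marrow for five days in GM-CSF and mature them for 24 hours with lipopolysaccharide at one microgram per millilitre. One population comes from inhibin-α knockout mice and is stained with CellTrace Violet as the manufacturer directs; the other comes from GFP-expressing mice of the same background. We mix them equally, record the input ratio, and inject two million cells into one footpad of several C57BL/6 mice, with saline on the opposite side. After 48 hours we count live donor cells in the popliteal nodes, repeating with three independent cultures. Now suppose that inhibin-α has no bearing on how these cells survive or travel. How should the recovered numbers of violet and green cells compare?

Lipopolysaccharide makes dendritic cells raise CCR7, the receptor that guides them into lymphatics and on to the draining node. By injecting both populations together, we give them the same tissue, chemokine signals and losses during node processing, so their ratio reflects differences between the cells themselves. CellTrace Violet attaches covalently to cellular proteins, and because mature dendritic cells hardly divide, it remains bright for our 48 hours. GFP likewise stays with the cells that make it.

We might wonder whether staining only the knockout cells handicaps them. For that to mislead us, the dye would have to kill or slow a substantial fraction within two days. Such dyes can be harmful when overloaded, but at the recommended concentration of about 5 µM, CellTrace Violet is well tolerated, and any effect should be small beside the variation between cultures. We have no good reason to expect it to mimic a homing defect.

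We should therefore recover violet and green cells in about equal numbers. Only a small share of those injected will reach the node, roughly a few percent at most, and totals may differ severalfold among mice, while the node on the saline side should contain essentially none. When we divide each recovered violet-to-green ratio by the input ratio, the values from our three cultures should scatter around one.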